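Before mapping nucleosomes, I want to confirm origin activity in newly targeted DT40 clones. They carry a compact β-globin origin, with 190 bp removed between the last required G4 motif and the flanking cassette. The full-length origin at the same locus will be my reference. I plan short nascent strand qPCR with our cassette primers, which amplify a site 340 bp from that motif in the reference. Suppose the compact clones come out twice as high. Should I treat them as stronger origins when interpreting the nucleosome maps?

That reading would support activity, but it would not show greater strength. In your compact clones the cassette amplicon is only 150 bp from the motif. A shortened β-globin origin in DT40 cells gives about double the signal there that it gives nearly 200 bp further downstream, so you could end up seeking a chromatin explanation for a gain that mostly reflects primer position.

First confirm the spacing on each edited sequence, counting from the last required G4 in the 3′ direction of the G-rich strand and using the same landmarks. Next, and most importantly, design a pair for the compact clones about 190 bp deeper into the flank. Its product will then lie near 340 bp, like the reference amplicon. Calibrate each pair on genomic DNA from the corresponding clone to account for efficiency differences, and quantify the nascent strands at those equivalent positions.

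Expect most of the apparent excess to go away. Take the active clones forward for mapping, and attach the strengths measured near 340 bp to their maps.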